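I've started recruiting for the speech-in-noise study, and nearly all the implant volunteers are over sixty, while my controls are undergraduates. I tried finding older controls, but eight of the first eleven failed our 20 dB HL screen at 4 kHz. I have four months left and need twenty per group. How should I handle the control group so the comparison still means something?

Recruit older controls and relax the screen, since some loss at 4 kHz is normal after sixty, and undergraduates confound implant use with age. I'd accept 25 dB HL or better from 500 Hz to 2 kHz and up to 40 at 4 kHz, calling this age-typical hearing.

Submit any ethics amendment now, then recontact those eight and invite your implant volunteers' spouses and friends. Match within about five years, give both groups a brief cognitive screen, and check whether controls' scores track their 4 kHz thresholds.

If recruitment stalls, twelve to fifteen matched controls should still reveal the usually large implant deficit, but rerun your power calculation. Keep the undergraduates as a separate reference, because an age covariate can't rescue groups that barely overlap.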